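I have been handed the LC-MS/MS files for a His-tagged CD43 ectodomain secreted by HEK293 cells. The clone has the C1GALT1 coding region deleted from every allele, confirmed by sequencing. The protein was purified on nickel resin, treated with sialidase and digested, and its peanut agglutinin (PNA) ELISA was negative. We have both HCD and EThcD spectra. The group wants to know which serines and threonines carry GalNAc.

These glycopeptides arise when GalNAc is attached to the protein and core 1 synthase fails to add galactose, leaving Tn. Is there any reason to search for the galactosylated form too?

There would be in a COSMC knockout. That removes only the chaperone, and MS can find minor core 1 even when PNA shows nothing. Labs differ on this, so with such cells I would check by including Hex1HexNAc1 (+365.1322 Da).

This clone, however, has lost C1GALT1 itself. There is no synthase left to fold, with or without help, so the concern does not apply. The ordinary Tn search is right.

I will set HexNAc (+203.0794 Da) as a variable modification on serine and threonine, allowing enough copies to fill every site on a peptide. The sample was desialylated, so I can leave out sialyl-Tn. I will place the sugars using EThcD fragments, mark unresolved positions as ambiguous, and verify the product with my usual look through the spectra. Then the site table can go to the group.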